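Anyone pulling down a receptor on agarose beads would assume that the growth factor recovered with it had been bound to the receptor. FGF1, however, can stick to the beads themselves, for unknown reasons. Both pools are released together, so defective receptors resemble normal ones.

Beads carrying DNA designed to recognize lead mislead in a similar way. In dilute buffer, the DNA backbone and support hold several metals regardless of sequence. Both assays attribute to one special site what is partly retained by the material around it.

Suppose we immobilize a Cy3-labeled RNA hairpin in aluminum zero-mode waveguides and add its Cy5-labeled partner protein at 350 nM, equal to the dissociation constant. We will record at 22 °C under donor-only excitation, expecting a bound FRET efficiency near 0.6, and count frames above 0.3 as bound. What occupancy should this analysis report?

Here too, one intended site is surrounded by a large surface able to hold its partner weakly. The hairpin matches the receptor or lead-binding sequence, and the well matches the beads. True occupancy should be about half, but expect the reported value to be higher, by an amount that depends on how much protein sticks.

Protein on the waveguide surface adds acceptor signal even under donor-only excitation, pushing efficiency over the cutoff. It does not lower the donor, so these two pools, unlike those eluted from beads, can be distinguished after collection.

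1. Correct acceptor (A) and donor (D) intensities for background and bleed-through, and exclude donor blinks and bleaching.
2. Take the median of each trace's upper donor plateau as its unbound level, D0.
3. Calculate A × (D − D0)² for every frame.
4. Set one threshold per trace between the near-zero baseline and clearly anticorrelated events, and calculate occupancy from the frames above it.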